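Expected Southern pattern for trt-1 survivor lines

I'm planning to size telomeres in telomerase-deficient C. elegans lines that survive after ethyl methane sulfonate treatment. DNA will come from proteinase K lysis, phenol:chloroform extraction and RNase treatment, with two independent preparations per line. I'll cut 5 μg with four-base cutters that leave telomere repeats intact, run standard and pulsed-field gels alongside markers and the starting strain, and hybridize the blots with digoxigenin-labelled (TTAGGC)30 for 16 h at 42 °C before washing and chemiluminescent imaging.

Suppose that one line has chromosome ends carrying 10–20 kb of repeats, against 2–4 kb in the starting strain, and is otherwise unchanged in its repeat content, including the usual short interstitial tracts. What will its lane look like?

The four-base cutters reduce most genomic DNA to pieces of a few hundred base pairs but leave TTAGGC arrays intact. Each chromosome end is therefore released as its repeat tract plus a short stretch of adjoining DNA. Because tract length varies between ends and between cells, these fragments form a smear.

The probe will also bind interstitial repeats, so could those be mistaken for long telomeres? To run at 10–20 kb, an internal fragment would need that much DNA without a cutting site, which would essentially require a large amplified array. This line has only the usual short tracts. They will be released as small, discrete fragments, mostly below about 2 kb, and will be the same in the starting strain, so they cannot produce a new high-molecular-weight signal.

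Longer tracts also bind more probe, roughly five times as much per end here, although transfer efficiency will affect the intensity. A standard gel will compress the largest fragments near its resolution limit, while the pulsed-field gel will spread them out for sizing.

In both preparations, the survivor's lane should show a strong smear at about 10–20 kb or slightly above, possibly with broad bands within it, replacing the starting strain's smear at about 2–4 kb. The small, sharp interstitial bands will sit at the same positions in both lanes.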